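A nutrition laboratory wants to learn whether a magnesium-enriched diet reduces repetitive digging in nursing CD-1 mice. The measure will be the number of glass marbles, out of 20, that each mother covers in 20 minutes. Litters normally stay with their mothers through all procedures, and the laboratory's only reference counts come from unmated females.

Test mothers alone, with their pups warm and out of earshot for a fixed period.

If controls bury B marbles and treatment removes a fraction f, the difference is fB. For 80% power, each group needs about 16 × (SD / fB)² animals. In C57BL/6J dams, pups hold B near one in home or novel cages, so fB is tiny. Separation raises B.

Reproductive state can also change f, since repeated low-dose citalopram can suppress burying in separated dams yet spare unmated females. Estimate both quantities in mothers, and pilot with and without pups, because CD-1 mice may differ.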